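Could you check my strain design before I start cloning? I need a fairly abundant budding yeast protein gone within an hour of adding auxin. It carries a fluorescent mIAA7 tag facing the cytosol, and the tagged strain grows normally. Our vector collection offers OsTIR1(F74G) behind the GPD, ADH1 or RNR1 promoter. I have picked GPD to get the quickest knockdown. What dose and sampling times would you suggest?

Take the ADH1 vector instead. At that moderate expression level, the receptor is no longer what limits degradation. GPD will not speed things up, and it can cost you protein before treatment while leaving a larger residue after it. How much it hurts depends on the target, so run both strains if you want to know for yours.

Give growing cultures 0.5 µM adamantyl-auxin and read them at 0, 15, 30, 60, 90 and 120 minutes. Subtract the fluorescence of untagged cells from everything. Divide each reading by the time-zero value to get the fraction left. For basal loss, divide the time-zero value by that of a tagged strain lacking receptor, and subtract the result from one.

A protein near the 80th to 90th abundance percentile can be about 90% gone in half an hour and over 95% gone by your deadline. One in the top 5% may take two hours or more. If yours stalls unexpectedly, test RNR1 alongside ADH1 before considering extra receptor.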